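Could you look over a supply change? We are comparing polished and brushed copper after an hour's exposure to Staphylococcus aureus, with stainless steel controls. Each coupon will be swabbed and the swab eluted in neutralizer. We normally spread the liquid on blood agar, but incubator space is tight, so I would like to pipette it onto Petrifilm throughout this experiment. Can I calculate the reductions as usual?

Yes. Trouble arises when Petrifilm is pressed directly onto inoculated copper and those counts are mixed with swab counts, which can be hundreds of times lower. The film's medium and incubation do not by themselves explain that difference.

Your Petrifilm will only receive swab liquid, so every coupon is collected and counted the same way. Elute, dilute and plate as planned, then calculate log10(steel count/copper count) for each finish. Describe the method as swabbing with plating on Petrifilm, and compare the two finishes directly.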